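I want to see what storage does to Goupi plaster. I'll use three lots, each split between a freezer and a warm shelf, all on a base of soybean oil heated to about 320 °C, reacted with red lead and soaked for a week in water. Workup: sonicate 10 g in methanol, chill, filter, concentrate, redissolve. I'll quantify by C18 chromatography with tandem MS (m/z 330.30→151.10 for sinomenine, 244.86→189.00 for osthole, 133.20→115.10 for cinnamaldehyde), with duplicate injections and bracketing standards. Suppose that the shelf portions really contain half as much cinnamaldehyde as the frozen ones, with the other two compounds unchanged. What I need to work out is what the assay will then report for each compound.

Let's ask what separates each shelf portion from its frozen partner, besides cinnamaldehyde. Both contain the same cooked oil and lead soaps, which might contribute overlapping peaks. To interfere, though, a substance must match the retention time, precursor and fragment. We would need a background equal to a quarter of the frozen cinnamaldehyde signal just to move 0.50 to 0.60. That is unlikely after chilling, filtration and C18 separation.

Next we have incomplete extraction and evaporation of cinnamaldehyde during concentration. Bracketing standards correct neither, so absolute contents may read low. However, these losses are roughly proportional, and with matched workups they cancel: recovering 70% from both portions still leaves a ratio of one half.

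Would ion suppression cancel too? Against clean standards it wouldn't, but between portions of one lot it should, unless storage substantially changes what coelutes. A warm shelf should add little to the breakdown products in a base already cooked at 320 °C, so we expect only a small difference.

We should therefore see cinnamaldehyde at about 50% of the frozen value in each lot, with sinomenine and osthole both at about 100%.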